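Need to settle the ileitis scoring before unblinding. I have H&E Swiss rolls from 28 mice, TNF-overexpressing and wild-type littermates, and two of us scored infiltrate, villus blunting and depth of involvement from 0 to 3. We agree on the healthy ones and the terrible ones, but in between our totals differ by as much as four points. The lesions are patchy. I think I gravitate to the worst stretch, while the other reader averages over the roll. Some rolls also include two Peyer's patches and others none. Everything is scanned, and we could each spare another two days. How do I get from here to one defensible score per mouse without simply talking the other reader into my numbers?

Rescore by segment under a written rule, since you mainly disagree about sampling.

- Spend two hours agreeing on reference images for each grade, ideally from another cohort.
- Have a colleague recode the scans and mark ten evenly spaced 1 mm segments over the same length of distal ileum. Skip Peyer's patches, their flanking villi and tangential cuts.
- Score independently, comparing after five mice. If you still diverge, tighten the definitions and restart.
- Average segment totals, then both readers, for each mouse's score. Send gaps above 1.5 points to a third blinded reader and take the median.

Keep worst segment and percentage involved as secondary measures, so focal disease still counts. Report the absolute agreement intraclass correlation before adjudication, aiming for about 0.8, and lock the spreadsheet before unblinding.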